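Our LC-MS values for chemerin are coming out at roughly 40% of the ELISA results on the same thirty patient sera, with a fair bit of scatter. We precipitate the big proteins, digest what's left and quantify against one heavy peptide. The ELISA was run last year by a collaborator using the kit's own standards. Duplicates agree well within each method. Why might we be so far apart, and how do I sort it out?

My best bet is variable chemerin loss during precipitation, which a heavy peptide added afterwards cannot correct. Check these in order:

- Spike recombinant chemerin into several sera before and after precipitation. If recovery is low, calibrate with protein taken through extraction, ideally adding labelled intact chemerin first. If you dilute in buffer before adding acetonitrile, recheck recovery with plain water and 60% acetonitrile, since salt can push small proteins into the pellet.
- Run a digestion time course, since incomplete cleavage reads low.
- Measure one chemerin stock by both methods and verify the heavy peptide's concentration. Calibration differences would explain bias, but little scatter.
- Check whether your peptide covers the variably processed C terminus, and add a second, internal peptide.

If those pass, repeat the ELISA on ten current aliquots to check for storage changes. Any remaining gap may reflect the antibodies responding differently to chemerin isoforms.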